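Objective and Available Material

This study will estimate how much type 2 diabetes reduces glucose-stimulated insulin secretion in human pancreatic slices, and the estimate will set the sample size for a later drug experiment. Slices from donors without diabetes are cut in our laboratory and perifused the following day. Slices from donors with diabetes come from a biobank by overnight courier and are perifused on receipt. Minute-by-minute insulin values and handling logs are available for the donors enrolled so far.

The primary analysis will include only runs preceded by about 24 hours of culture in gas-permeable dishes, timed from cutting for local slices and from receipt for biobank slices. Future shipments will be held accordingly. Cutting, and probably shipping, depresses the glucose response for a time, and routine preincubation will not count as recovery. The present schedule could attribute transport stress to diabetes, inflating the deficit and leaving the drug experiment underpowered.

Runs already performed on receipt will be reported separately. No correction factor is available, and statistical adjustment cannot separate handling from diagnosis when the two coincide completely.

For eligible runs, each fraction will be divided by mean basal insulin, and the area under this curve during 16.7 mM glucose will be averaged to give one value per donor. The group difference and between-donor variance will inform the sample size. Absolute secretion will be reviewed for basal leakage.

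Because recovery after shipping is inferred, the next shipments will be split between arrival-day and rested runs and compared within donors. Any remaining effect of tissue source will be acknowledged as a limitation.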